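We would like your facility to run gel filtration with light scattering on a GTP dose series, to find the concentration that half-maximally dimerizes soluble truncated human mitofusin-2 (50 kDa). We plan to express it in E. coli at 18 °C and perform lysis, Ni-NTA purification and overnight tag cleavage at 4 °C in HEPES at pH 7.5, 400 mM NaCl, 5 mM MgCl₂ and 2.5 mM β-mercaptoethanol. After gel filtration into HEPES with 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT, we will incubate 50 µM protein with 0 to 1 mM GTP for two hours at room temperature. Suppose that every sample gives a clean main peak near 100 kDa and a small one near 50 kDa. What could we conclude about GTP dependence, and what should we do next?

A light-scattering mass near 100 kDa indicates a dimer, since the measurement is independent of shape and an elongated monomer would still read 50 kDa. The decisive sample is the one without added GTP. Because it is also dimeric, the series contains no transition, and lower doses would not reveal one.

It is tempting to conclude that dimerization is independent of GTP. Disulfide linkage is an unlikely alternative with reductant throughout, and a clean peak argues against nonspecific aggregation. Tag-mediated association should disappear with cleavage. Nucleotide-free association at 50 µM protein remains possible.

However, no added GTP does not mean no bound nucleotide. The protein folds in bacterial cytoplasm rich in GTP, then stays cold and in magnesium, with no step designed to remove nucleotide. Nickel chromatography and gel filtration remove the free pool, but nucleotide enclosed in a GTPase dimer interface could travel through both. Truncated mitofusin-2 can remain dimeric after hydrolysis, so the starting material may already be a long-lived, GDP-containing dimer.

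The result would therefore show only that this preparation is mostly dimeric without added GTP. It would establish neither GTP independence nor a half-maximal concentration. Carried-over nucleotide is the most likely explanation, held with moderate confidence until measured.

The next step is to denature an aliquot of untreated dimer and quantify released nucleotide per protein by HPLC against GDP and GTP standards. Substantial occupancy is expected, and would call for preparing monomer, for example by EDTA and phosphatase treatment followed by gel filtration and restoration of magnesium. An empty dimer would instead support nucleotide-independent association.

The dose series should be repeated only with monomer verified to be nucleotide-free and active. Any midpoint should be reported as apparent, because binding by 50 µM protein and two hours of hydrolysis could both deplete free GTP.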